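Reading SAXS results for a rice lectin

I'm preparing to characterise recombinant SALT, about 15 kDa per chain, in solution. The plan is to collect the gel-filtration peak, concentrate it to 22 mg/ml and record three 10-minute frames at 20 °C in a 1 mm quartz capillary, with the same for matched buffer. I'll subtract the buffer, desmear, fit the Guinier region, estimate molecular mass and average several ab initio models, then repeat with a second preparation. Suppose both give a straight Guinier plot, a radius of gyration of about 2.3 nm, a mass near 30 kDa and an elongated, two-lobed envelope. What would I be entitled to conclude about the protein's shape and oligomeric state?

Start with whether the size and mass agree. A compact 15 kDa chain has a radius of roughly 1.7 nm and a radius of gyration near 1.4 nm. Two such lobes in contact give about 2.2 nm, close to your 2.3 nm, so the size, mass and envelope fit together.

Concentration is the main thing to weigh. At 22 mg/ml you have about 1.5 mM chains, occupying roughly 2% of the volume. Excluded volume would lower the forward scattering by roughly 15% and trim the apparent radius, with a larger effect if the salt is very low. That limits precision, but it is well short of the twofold error needed to change the stoichiometry, and it acts in the wrong direction to make a monomer look like a dimer. Nonspecific aggregation would usually curve the Guinier plot upwards and is unlikely to give twice the chain mass and two matching lobes in both preparations. Reversible association is harder to exclude, since a dissociation constant of even 50 micromolar would put nearly 90% of the chains in dimers. That would still be a real dimer, but it limits extrapolation to dilute conditions.

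Thirty minutes of exposure could also cause damage. However, desmearing suggests a laboratory source, with a dose rate orders of magnitude below a synchrotron's, so substantial damage is unlikely. Agreement between your first and third frames would confirm that.

You would be entitled to conclude that SALT is predominantly an elongated, two-lobed dimer in this buffer at this concentration, with the lobes most naturally read as one chain each. The envelope is a low-resolution shape and does not identify the interface or the subunits' exact orientation. To extend the claim to lower concentrations, or refine the radius of gyration, use a dilution series or gel filtration with multi-angle light scattering.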